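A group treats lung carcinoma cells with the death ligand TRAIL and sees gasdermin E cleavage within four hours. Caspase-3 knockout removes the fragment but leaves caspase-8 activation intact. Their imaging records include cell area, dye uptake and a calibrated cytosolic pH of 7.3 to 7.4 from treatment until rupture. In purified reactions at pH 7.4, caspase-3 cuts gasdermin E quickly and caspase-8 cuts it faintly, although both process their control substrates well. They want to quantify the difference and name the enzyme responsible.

Keep the present buffer, run an ordinary dose and time series, and assign the cleavage to caspase-3. The reasoning follows from how a band forms.

Intact substrate S disappears at the rate kcat × E × S/(Km + S), where E is the active enzyme concentration. When S is well below Km, this reduces to dS/dt = −(kcat/Km) × E × S. Integration gives an uncut fraction of exp[−(kcat/Km) × E × t]. Writing f for the fraction cut, we obtain kcat/Km ≈ −ln(1 − f)/(E × t).

This constant belongs to the pH at which it was measured. That becomes a problem when cells acidify, because caspase-8 cuts gasdermin E markedly better at pH 6.5 and, on limited evidence, can then bypass caspase-3. These cells remain at 7.3 to 7.4 until they rupture. The buffer already represents them, so an acidic series would not change the assignment.

The measurement proceeds as follows.

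1. Determine the active concentration of each enzyme by active-site titration.
2. Incubate 2 µM gasdermin E at pH 7.4 and 37 °C with several enzyme doses, working downward from 100 nM for caspase-3 and upward for caspase-8. Sample at 0, 30 and 120 minutes.
3. Include enzyme-free, caspase-inhibitor and D270A reactions, all of which should lack the fragment.
4. Measure f on one gel, using lanes where cleavage is detectable but incomplete.
5. Plot −ln(1 − f) against E × t and take the slope. Confirm that halving the substrate leaves f about the same, as the approximation requires.

The ratio of the slopes gives the difference in efficiency at pH 7.4. Both enzymes cut at Asp270, so the cellular assignment comes from the knockout, in which active caspase-8 fails to produce the fragment. Under this stimulus, caspase-8 acts upstream and caspase-3 makes the cut.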